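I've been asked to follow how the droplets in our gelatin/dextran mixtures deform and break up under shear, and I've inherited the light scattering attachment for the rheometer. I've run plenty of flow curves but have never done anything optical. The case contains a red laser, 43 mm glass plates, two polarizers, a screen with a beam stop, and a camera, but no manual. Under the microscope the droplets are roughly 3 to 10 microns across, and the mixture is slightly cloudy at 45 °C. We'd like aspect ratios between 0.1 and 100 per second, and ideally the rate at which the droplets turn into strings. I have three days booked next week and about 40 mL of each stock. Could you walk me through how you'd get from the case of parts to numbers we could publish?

I'd record patterns during stepped shear and calibrate their anisotropy against microscopy. The string transition is easier to publish, because aspect ratios need a model or calibration. Beforehand, request the manual and arrange a laser safety briefing.

On day one, mount the plates, zero the gap at 45 °C and centre the beam on the stop. Leave the polarizers out. Your droplets scatter mostly within about 10 degrees, so start with the screen 15 cm away and calibrate angles with a grating of around 100 lines per millimetre. Fix the camera settings, avoid saturation, and record dark and water backgrounds. A 0.5 mm gap takes about 0.75 mL, so you have plenty. Aim for transmission above 80%, narrowing the gap if needed, and use a solvent trap and heated hood to prevent drying and gelling.

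Repeat the water blank at several rotations of the lower plate, and ideally the upper. The glass or optics can give streaks that mimic strings, and one blank tests only one patch of glass. If streaks appear, clean the optics or find a clear position, then recheck.

On day two, preshear at 10 per second for a minute, then hold at 0.1 until the pattern settles. Step up to 100 with five rates per decade, averaging 20 steady frames at each. Use the shear rate at the beam, which is the rim rate times beam radius position over plate radius. Spend day three getting three fresh loadings and a downward sweep, since coalescence makes history matter.

The pattern stretches perpendicular to the droplets. Subtract the background, mask any streaks that remain in the blanks, and fit ellipses to several intensity contours. Their long-to-short ratio gives an apparent aspect ratio, projected along the beam. Check a few rates in a microscope shear cell if you can borrow one, and otherwise report it as scattering anisotropy.

Strings give a thin, bright streak across the flow. Trust it if it's absent from the blanks, survives cleaning and reloading, and responds reproducibly to shear. Define onset as the rate where its width drops to a plateau, and repeat at a second gap, because walls stabilise strings. Film after stopping too, as strings break into rows of droplets. If the pattern fades at high rates, shear may be mixing the phases.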